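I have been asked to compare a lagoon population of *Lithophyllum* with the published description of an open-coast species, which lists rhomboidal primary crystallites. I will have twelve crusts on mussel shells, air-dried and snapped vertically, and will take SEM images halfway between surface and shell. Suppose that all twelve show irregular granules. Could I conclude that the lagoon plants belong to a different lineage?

Twelve matching results sound persuasive, but they would all come from the same level in the crust, and the description may rest on another. Whenever a trait varies within an individual, comparing unlike parts can manufacture a difference between populations.

Halfway down puts me in the perithallus. Its crystallites can look granular in plants that have perfectly good rhomboids, perhaps from dissolving and re-forming, though the cause is unsettled. I could therefore get this result whether or not the lineages differ, and would risk splitting them for nothing.

The informative cells are those of the hypothallus, directly on the shell. If the snap destroys them, I can use prostrate cells overgrowing an old conceptacle. I will image the outermost wall where adjacent filaments touch, in several cells, looking for face-on rhomboids around 0.3–0.4 µm across. Finding them would remove my argument for a separate lineage, although only other characters or DNA could identify the species. As reports from other labs conflict, I will check both layers in a sequenced open-coast specimen too, and then compare hypothallus with hypothallus.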